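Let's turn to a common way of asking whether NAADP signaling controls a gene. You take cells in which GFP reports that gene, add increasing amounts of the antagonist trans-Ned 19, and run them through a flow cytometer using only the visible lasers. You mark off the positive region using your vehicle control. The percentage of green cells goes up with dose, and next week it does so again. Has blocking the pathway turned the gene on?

To answer that, ask what cells with no GFP would have done. This antagonist is itself fluorescent. We think of it as UV-excited, yet it can show up in the green channel with that laser off. Add more, and your negatives can slide toward a boundary that hasn't moved. They'll slide next week too, so repeating the experiment settles nothing.

A small slide is enough. Move a normal distribution up by one standard deviation, and a tail of half a percent becomes about six percent. With a dim reporter or a modest effect, that might be your whole finding.

So here is the thing to write down: every dose gets its own gate, drawn on GFP-negative cells given that dose. Include vehicle. Activate, incubate, wash and acquire those cells just as you do your reporters. Keep UV and its channels unused, and look for the drug in all the other detectors. Choose one rule, say the 99.5th percentile, find that point in each control, and carry it over only to the corresponding reporter sample. Do you want intensity as well? The drug also brightens positives, so subtract the matching control's median, working on a linear scale.

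Now check yourselves. Lay the vehicle gate over your treated negatives, and call the fraction that crosses f. Take your original reporter fraction, subtract f, and divide by one minus f. As long as true positives clear the gate, you should land near your new answer.

I should say that this warning traces to one laboratory. Your negatives may not move at any dose, and then one gate will do. But if you never ran them, a small increase stays undecided until you do.

Whatever survives deserves an independent readout, such as ELISA, and a second antagonist, such as BZ194 at around tenfold higher concentration. Finally, watch cell division. In mouse CD4+ T cells, expect 50 micromolar trans-Ned 19 to hinder it and 100 to halt it, so those cultures aren't biologically equivalent.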